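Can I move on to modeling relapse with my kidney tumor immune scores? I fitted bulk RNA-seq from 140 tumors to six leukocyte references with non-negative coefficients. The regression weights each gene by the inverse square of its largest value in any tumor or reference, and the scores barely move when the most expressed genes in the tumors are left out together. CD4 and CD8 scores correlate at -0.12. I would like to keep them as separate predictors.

Most people would start by putting both scores into a Cox model with the usual clinical covariates, and that is what I would do here.

The time to hold back is when an unweighted, linear-scale least squares fit gives a CD4–CD8 correlation of -0.3 or lower. A handful of transcripts that are enormous in the tumors can then be deciding which of two similar references receives their common signal, even after the references have been trimmed. That calls for repeatedly dropping every tumor's top signature gene from the entire dataset and refitting.

Your weighting effectively puts every gene on a scale from zero to one, so none can take over through sheer abundance. You have also seen that the highest genes are not driving the scores. A correlation of -0.12 gives no further cause for concern.

Keep both predictors and your present signature. Express each hazard ratio per standard deviation of its score, because the scores are relative within this cancer type and their quotient is not a cell ratio. Stability alone does not show accuracy, so compare with subset staining if you have it.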